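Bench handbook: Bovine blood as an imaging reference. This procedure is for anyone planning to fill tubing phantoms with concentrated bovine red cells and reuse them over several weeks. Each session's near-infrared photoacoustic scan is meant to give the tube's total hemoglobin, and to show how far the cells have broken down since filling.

Photoacoustic amplitudes arise when absorbed light heats hemoglobin and launches a pressure wave. Unmixing normalized 700 and 905 nm amplitudes gives apparent total hemoglobin, T, which one would expect lysis to leave unchanged. Yet in concentrated human cells in vitro, spun lysate lowers T about one for one, making 1 − T/T0 a rough lysate fraction. Aging bovine blood needs its own check, since spinning possibly removes hemoglobin.

1. Record T0 on fresh suspension, because without it lysis can resemble low hematocrit.
2. Freeze-thaw a portion and confirm lysis by microscopy. Keep the debris, as a sealed tube would.
3. Mix 30 parts with 70 parts intact suspension, and confirm unchanged hemoglobin with a fully lysing assay, to rule out dilution.
4. Compare with unlysed controls in three preparations, holding oxygenation, temperature, stirring and geometry constant so that only lysis differs.
5. Require a clear drop from a 30:70 saline dilution, to demonstrate sensitivity.
6. If lysate also lowers amplitude, stop reporting T as hemoglobin. Try an unspun lysis curve and validate it against free hemoglobin in aged tubes.
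7. If only saline does, retain the calibration through 30% lysis and assay supernatants for breakdown.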